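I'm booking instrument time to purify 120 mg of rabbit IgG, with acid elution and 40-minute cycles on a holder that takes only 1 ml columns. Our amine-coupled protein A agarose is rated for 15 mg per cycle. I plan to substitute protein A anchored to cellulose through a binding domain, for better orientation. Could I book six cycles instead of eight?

Your timetable assumes that a better-presented ligand makes a better millilitre of resin. Attachment also determines how much ligand fits, and anchoring domains probably take up space. With streptavidin on dextran, sparse loading can more than cancel the benefit, leaving about half the capacity of amine-coupled agarose.

For protein A on cellulose that is only a suspicion, and the ranking could go either way. A similar shortfall would mean sixteen cycles, and squeezing the batch into six would send most of it into the flow-through.

Before booking, compare the resins by nmol of ligand per ml times IgG bound per ligand. Overload one column of each at your working contact time, subtract flow-through and washes from input, and measure the eluate too. Choose the higher capacity, provided recovery is good, and divide 120 mg by 80% of it to get your cycle count.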